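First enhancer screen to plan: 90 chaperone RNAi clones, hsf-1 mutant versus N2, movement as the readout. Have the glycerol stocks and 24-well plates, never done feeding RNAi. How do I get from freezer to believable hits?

I'd pilot the assay, screen all 90 clones three times, then validate the best. Use empty L4440 vector as the baseline and unc-22 (twitching) to confirm RNAi works in both strains.

- Streak stocks onto LB with ampicillin (100 µg/ml) and tetracycline (12.5 µg/ml). Grow overnight cultures at 37°C with ampicillin only.
- Fill wells with about 1.5 ml NGM containing 1 mM IPTG and 25 µg/ml carbenicillin. Seed 30 µl of fivefold concentrated culture, dry, and induce overnight at room temperature.
- Bleach adults, hatch overnight in M9, and add 15 to 20 L1s per well. Stay at 20°C, since hsf-1(sy441) is temperature sensitive. Add FUdR to about 50 µM at late L4 to prevent progeny, and watch the food.
- Pilot controls on adult days 1, 3 and 5, choosing the latest age when the mutant still moves well. Add M9, wait a minute, and film thrashing for 30 seconds.
- Screen duplicate wells blind, with empty vector on every plate. Retest clones that arrest development by starting at L4.
- If a clone cripples both strains, weaken induction before discarding it, since severe loss of an essential chaperone can hide the mutant's extra sensitivity. The right dose varies by clone, so try 0.25 and 0.1 mM IPTG with matched empty vector, aiming for only modest impairment in N2.

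Normalise each strain to its own empty vector control, treating runs as replicates. A hit should repeatedly impair the mutant proportionally more than N2. Sequence those clones, since libraries contain mix-ups, and confirm with a non-overlapping fragment or a mutant, because related chaperones can be silenced together.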